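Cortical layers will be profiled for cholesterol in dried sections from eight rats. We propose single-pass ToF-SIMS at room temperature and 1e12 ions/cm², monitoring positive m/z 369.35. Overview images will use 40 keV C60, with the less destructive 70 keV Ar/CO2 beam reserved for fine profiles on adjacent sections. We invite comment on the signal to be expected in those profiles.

The most demanding measurement is assigned to the least destructive probe. Yet preservation is only one factor in yield, and a gain there can be cancelled by weaker emission or ionisation. Here the Ar/CO2 profiles should prove fainter and less sharp than the overviews, and real differences between layers could vanish into noise.

Although it fragments cholesterol more, C60 gives more of this ion from dried brain. Greater sputtering is the suggested, unconfirmed explanation. Because C60 also nearly misses grey matter in some laboratories, I recommend starting the profiles with water clusters at 0.20 eV/u, about 20,000 molecules at 70 keV. Water's superiority on films and in negative mode cannot be assumed here. The applicants should compare dose-matched yields on spare tissue, over five cortical and five callosal areas per beam, and assign the profiles on that evidence.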